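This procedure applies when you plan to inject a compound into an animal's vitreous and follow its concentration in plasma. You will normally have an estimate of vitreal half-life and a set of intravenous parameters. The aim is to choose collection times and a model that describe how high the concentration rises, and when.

1. Simulate both direct entry into blood and slow transit. Direct entry predicts a two-hour peak for THR-687, which actually takes roughly 12–24 hours in rabbits and minipigs.
2. Pilot one dose, because results differ between labs and compounds.
3. Sample densely from hour one through three vitreal half-lives, tailing to six, to cover either outcome. Start earlier if the first sample is highest.
4. Overlay the direct prediction to expose any delay. Keep it if the shape matches. If the measured peak is clearly later, fit one transit compartment between vitreous and plasma.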